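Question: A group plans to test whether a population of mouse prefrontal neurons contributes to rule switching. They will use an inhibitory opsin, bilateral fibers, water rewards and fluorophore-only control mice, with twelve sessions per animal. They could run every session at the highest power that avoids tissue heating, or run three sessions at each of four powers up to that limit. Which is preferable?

Model answer: The first design lets the largest intervention stand in for all smaller ones. Yet in a system full of feedback loops, the largest intervention need not produce the largest change.

Cortex is such a system, and laser power sets the intervention. Some fly learning circuits show silencing effects in dim light that are lost in bright light. That finding is narrow and unexplained, so it only raises a possibility in mice, but the cost would be wrongly declaring these neurons dispensable.

Choose four powers, because even a tight null at the top would leave the question open. Use 1, 5, 20 and 100 percent of the limit in counterbalanced order, with identical timing and the same series in control mice. Estimate the group difference at each power, accounting for repeated measures and multiple comparisons, test the group-by-power interaction, and confirm any effective power in a new cohort.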